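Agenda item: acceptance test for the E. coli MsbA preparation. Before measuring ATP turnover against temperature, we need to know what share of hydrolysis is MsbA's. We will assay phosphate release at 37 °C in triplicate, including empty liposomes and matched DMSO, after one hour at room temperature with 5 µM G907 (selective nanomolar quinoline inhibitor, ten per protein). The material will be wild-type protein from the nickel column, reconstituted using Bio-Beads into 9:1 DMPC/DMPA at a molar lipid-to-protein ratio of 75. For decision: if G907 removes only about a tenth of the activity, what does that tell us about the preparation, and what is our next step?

The assay registers phosphate from any source, and the G907 comparison registers how much of that release the compound stops under these conditions. Calling the difference MsbA's share requires both that G907 spares other enzymes and that it almost completely inhibits MsbA in these liposomes. Selectivity supports the first requirement. What supports the second?

Empty liposomes account for background phosphate and spontaneous hydrolysis, matched DMSO covers the solvent, and triplicates should readily distinguish a tenth from near-complete inhibition. Tenfold excess rules out simple titration of the compound by protein. None of these shows that the binding site is occupied.

Nanomolar potency belongs to the conditions in which it was measured. G907 is hydrophobic and binds a transmembrane pocket whose shape depends on MsbA's conformation. A thin, saturated, protein-crowded bilayer could alter that conformation or the compound's access. DMPC/DMPA is also likely to be at least partly in the gel phase at room temperature, so an hour does not guarantee equilibration. Pure MsbA might therefore respond weakly.

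Could contamination still be responsible? Certainly, since a single nickel step can carry over highly active ATPases in amounts inconspicuous on a gel. Both explanations predict the same result. Adding more G907 would leave another negative ambiguous, while inhibition in detergent would not establish the share after reconstitution, which can change each enzyme's activity.

A tenth removed should thus be minuted as a tenth being G907-sensitive under these conditions, with MsbA's share undetermined. The next step is to take a catalytically impaired mutant, such as E506Q, through identical expression, purification and reconstitution, and assay it beside wild type at matched incorporated protein. It should carry similar contaminants without relying on drug binding.

If the mutant retains only a small fraction of wild-type activity, accept the preparation and begin the temperature series, with the mutant as background. If it retains much of the activity, contamination is the likely source, and the material needs further purification before that series begins.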